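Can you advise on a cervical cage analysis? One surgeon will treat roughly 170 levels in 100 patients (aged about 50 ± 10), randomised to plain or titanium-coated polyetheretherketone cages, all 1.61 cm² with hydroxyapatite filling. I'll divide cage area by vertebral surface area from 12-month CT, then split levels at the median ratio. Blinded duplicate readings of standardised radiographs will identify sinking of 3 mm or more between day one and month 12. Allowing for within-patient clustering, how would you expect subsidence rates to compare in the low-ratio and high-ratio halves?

The obvious expectation is more subsidence in the low-ratio half. A cage that covers little of the endplate rests mainly on the thinner, weaker central bone, whereas one that covers more reaches towards the stronger rim.

The main thing that could undo this is that every cage has the same area, so your ratio is simply an inverse measure of vertebral size. At a given load, average contact pressure is the same in both halves, and the low-ratio half will contain more men and more lower cervical levels. If those larger vertebrae had much stronger bone, the difference could shrink or reverse. However, larger bones are not necessarily denser, and at around age 50 severe osteoporosis should be uncommon among the smaller patients. Larger vertebrae also tend to carry greater loads, which pushes in the expected direction. Most importantly, the fixed cage still sits further from their rim. Adjusting for sex and level will help with interpretation.

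Measuring area at 12 months could also matter if subsidence prompted enough new bone to enlarge the measured surface. Marginal growth should usually be small compared with the differences between patients and levels, so it would mostly move borderline cases across the median, particularly if you exclude osteophytes from the outline. Coating is randomised and should be roughly balanced between halves.

Precision will be modest. If roughly a fifth of levels subside, you will have about 35 events, and clustering will widen the interval further. A twofold difference could sit near the limit of detection, so analyse the ratio continuously as well.

The straightforward expectation holds: subsidence of 3 mm or more should be more frequent in the low-ratio half, where the cage is small relative to the vertebra.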